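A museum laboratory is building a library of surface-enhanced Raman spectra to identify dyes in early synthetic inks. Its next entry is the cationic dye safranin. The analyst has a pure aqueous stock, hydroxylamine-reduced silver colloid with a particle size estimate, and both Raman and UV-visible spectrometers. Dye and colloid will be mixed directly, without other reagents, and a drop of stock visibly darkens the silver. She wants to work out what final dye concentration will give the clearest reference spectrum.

Write the signal as I ∝ n(c)G(c), where n counts adsorbed molecules and G is their average enhancement at dye concentration c.

If G were constant, I would rise to saturation, and excess dye would be harmless. Here, however, the dye creates the enhancing aggregates, so G depends on c. Too little leaves particles dispersed. An excess may restabilise them by reversing their charge, though that mechanism is unconfirmed. Once n levels off, any fall in G lowers I, producing a peak.

Monolayer coverage, c = Nπd²/a, uses molar particle concentration N, diameter d and molecular footprint a. It omits G, and N is poorly known, so the peak must be measured.

For berberine on this silver, expect a maximum near 1 µM, severalfold less at 10-100 µM and nothing at 0.1 µM. Safranin may differ. Therefore, scan 0.1-100 µM in decades, compare one resolved band's area at equal mixture age, and refine around the best point. Cross-check against the strongest aggregate extinction band, near 700 nm for berberine. Darkening alone is insufficient, because overdosed mixtures also aggregate.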